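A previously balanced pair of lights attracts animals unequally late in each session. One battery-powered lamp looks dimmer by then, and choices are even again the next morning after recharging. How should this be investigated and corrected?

The battery lamp is almost certainly fading as it discharges, which unbalances the pair. Run it from a regulated mains supply of the correct voltage, ideally powering both lamps through constant current drivers.

To confirm the cause, measure both lights from the animals' choice point every 15 minutes through a full session, logging battery voltage with the lamp on. The quickest check is to fit a charged battery late in a session while the lamp is still warm. If output and choices recover, you have your answer. If it stays dim, heating is the next suspect, since LEDs lose output when hot and also recover overnight. Add a heat sink or lower the current.

If you must use batteries, choose a larger pack with a regulated driver and swap it well before output starts falling. After any change, warm up both lamps until readings are steady, rebalance them, and check that naive animals choose evenly both early and late, with sides counterbalanced. Keep taking readings at the start and end of each session, aiming for drift below about 5%.

For existing data, plot choice against time in session and use the dimming curve to set a cutoff for affected trials. Check particularly whether any treatment was usually run last, as that comparison may need repeating.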